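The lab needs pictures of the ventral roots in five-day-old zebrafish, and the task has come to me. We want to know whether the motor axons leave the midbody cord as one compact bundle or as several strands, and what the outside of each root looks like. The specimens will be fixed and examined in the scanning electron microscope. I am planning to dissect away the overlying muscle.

Uncovering the roots cleanly is the step everything depends on. I would question that surgery if I were loading motor neurons with an AM calcium dye, because at this age most of those in the midbody label after an hour's bath with only the skin removed. But a scanning electron microscope images exposed surfaces. If I leave the muscle on, I will get pictures of muscle, so the usual dissection is right.

I will start by euthanizing the larvae under our approved procedure and pinning them on their sides in Ringer's solution. After peeling the midbody skin, I will use fine tungsten needles to lift out muscle fibers a few at a time, until the lower edge of the cord and the roots are in view. I should avoid tugging, since the nerves run into the tissue I am removing. Opening several segments gives me spares if a root tears.

Then I will rinse off debris and fix promptly in buffered glutaraldehyde, following the facility's schedule. Buffer washes come next, then osmium tetroxide postfixation in the fume hood, and further washes. I will dehydrate through graded ethanol and dry at the critical point, since drying from water in air would collapse such fine structures.

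Each larva goes on a stub with conductive adhesive, dissected side up, and gets a thin sputtered metal coat. At the microscope, I will begin with a low accelerating voltage and take an overview to identify the segments. Then I will photograph each root at higher magnification, tilting the stage to see whether it is one bundle or several. Visibly torn roots will be excluded, because fraying from my needles could pass for natural strands.

I will sharpen the needles and go ahead with removing the muscle as planned.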